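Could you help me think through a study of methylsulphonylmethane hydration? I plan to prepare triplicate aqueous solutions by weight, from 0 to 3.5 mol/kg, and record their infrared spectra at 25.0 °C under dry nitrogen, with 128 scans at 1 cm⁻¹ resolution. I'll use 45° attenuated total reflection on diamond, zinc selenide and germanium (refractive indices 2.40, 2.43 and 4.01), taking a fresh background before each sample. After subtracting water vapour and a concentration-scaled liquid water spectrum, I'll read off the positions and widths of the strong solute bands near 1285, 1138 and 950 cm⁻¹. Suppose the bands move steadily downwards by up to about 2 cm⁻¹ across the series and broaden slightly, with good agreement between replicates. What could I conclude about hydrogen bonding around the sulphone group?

I picture a sulphone molecule accepting hydrogen bonds from water and swapping partners every few picoseconds. It re-equilibrates almost instantly after transfer and is chemically stable throughout the scans. During that wait, though, dry nitrogen could remove its water and, in the strongest solutions, make it crystallise. A sealed cell and matching early and late scans would dispose of that worry.

At 3.5 mol/kg it has about sixteen waters to itself and often meets other sulphones, so its surroundings could really change. But losing hydrogen bonds should generally raise its S=O stretches near 1285 and 1138 cm⁻¹. A fall would suggest stronger bonding or dipolar coupling between solutes, unless the light is responsible.

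So I ask how the evanescent wave samples it. Across each strong band, the solution's refractive index rises on the low-wavenumber side and falls on the high side. The wave penetrates further on the low side, dragging the peak downwards and distorting its width, increasingly so with concentration. Is that enough? Roughly, a strong band at nearly 3 mol/L could swing the index by 0.1 either way. For a band 15 to 20 cm⁻¹ wide on diamond at 45°, I estimate a shift of 1 to 3 cm⁻¹, which covers the whole effect. Fresh backgrounds and water subtraction leave it intact, and replicates reproduce it faithfully.

I would therefore conclude nothing yet about hydrogen bonding, because the likeliest reading is a largely optical shift. Diamond and zinc selenide will agree simply because their indices nearly match. Germanium is the useful comparison, and I expect a substantially smaller, though nonzero, shift there. I would convert the unsubtracted spectra to optical constants by a Fresnel and Kramers–Kronig analysis, then remove water and refit, or check by short-path transmission. Only changes that survive and agree across crystals merit a molecular interpretation.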